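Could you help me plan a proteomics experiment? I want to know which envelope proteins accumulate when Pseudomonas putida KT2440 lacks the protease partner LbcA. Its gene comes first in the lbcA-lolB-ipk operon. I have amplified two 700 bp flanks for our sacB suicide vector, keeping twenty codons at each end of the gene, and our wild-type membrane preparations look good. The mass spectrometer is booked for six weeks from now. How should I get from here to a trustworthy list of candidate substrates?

Your list depends on the allele, so settle that first. Replace lbcA with a gentamicin cassette that has its own promoter and points toward lolB, and leave it there.

Both lolB and ipk are essential. Joining your flanks in frame could remove an internal promoter or destabilize their transcript, even with those terminal codons retained. You could then spend six weeks recovering only wild type. In P. aeruginosa, this locus tolerates a co-oriented cassette but has resisted both in-frame deletion and the reversed cassette. That evidence is qualitative, rescue by the cassette's promoter is untested, and transfer to your species is an inference. It is still your best guide.

1. Check that your downstream flank preserves the lolB ribosome-binding site and start codon, including any overlap with lbcA.
2. Clone aacC1 and its promoter between the flanks, in the operon's direction. Make sure no terminator follows it, which rules out omega interposons.
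3. Select integrants, then counterselect on sucrose with gentamicin to eliminate wild-type revertants.
4. Confirm both junctions, loss of the vector, and absence of any intact lbcA. Single crossovers also resist gentamicin.
5. Freeze the strain without excising the marker, since it may depend on that promoter.
6. Compare lolB and ipk transcripts with wild type by RT-qPCR. The cassette could raise or lower them.
7. Supply lbcA alone in trans. Prepare replicate membrane samples from this strain and from the mutant and wild type carrying empty vector, all grown alike without gentamicin.
8. Shortlist proteins that rise in the mutant and return toward normal on complementation.

That last filter matters because LolB delivers lipoproteins into the outer membrane. Altered lolB expression could change your membrane proteome and pass for an effect of losing LbcA. Proteins that survive the filter are candidates for direct degradation assays.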